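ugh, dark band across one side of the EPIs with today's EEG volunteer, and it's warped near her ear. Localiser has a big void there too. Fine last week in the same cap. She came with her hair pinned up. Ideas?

Most likely there's a hairpin still in her hair, as steel gives just that sort of void and warping. Stop scanning and bring her out slowly, since it could move or heat. Ask about pulling or warmth.

Outside the magnet room, take the cap off if needed, have her let her hair right down, and check for pins, clips, metal in hair ties, extensions and earrings. Use a handheld detector if you have one, and check her skin. Then recap, reshim and repeat the localiser and a short EPI.

If you find nothing, rescreen for implants, surgery and dental work before she goes back in, and test the cap on a phantom for stray metal.

Reacquire the affected runs, because unwarping can't restore lost signal, and report any missed metal locally.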